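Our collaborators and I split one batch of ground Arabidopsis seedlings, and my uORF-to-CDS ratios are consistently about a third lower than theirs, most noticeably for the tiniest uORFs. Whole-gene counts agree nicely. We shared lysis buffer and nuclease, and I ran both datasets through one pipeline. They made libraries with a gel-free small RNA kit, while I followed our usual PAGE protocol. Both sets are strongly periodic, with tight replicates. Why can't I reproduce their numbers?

My best bet is that your gel cut excludes short footprints that their gel-free prep keeps. Ribosomes with an empty A site protect about 21 to 25 nt, even with cycloheximide, and can be enriched at starts, and possibly early codons and stops. A tiny uORF is little else, so it probably loses proportionally more reads, while whole-gene counts barely move. The effect varies between labs and can be slight, so check it in your data.

Compare read length distributions over uORFs and CDSs, looking for a larger share of periodic short reads on their uORFs. Then recalculate both datasets using only lengths well represented in both, such as 28 and 29 nt, with offsets calibrated for each.

- If the gap closes, it is size selection, and your ratios probably run low. Next time cut about 20 to 38 nt, using flanking RNA markers, and widen the later gel cuts to match. Expect more rRNA.
- If it persists and a few positions dominate, suspect ligation or circularization bias, which tiny uORFs have too few positions to average out. Randomized adapter ends help, and UMIs deal with PCR duplicates.
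- If their extra reads lack frame and also cover leaders without uORFs, their ratio is inflated by non-ribosomal fragments. Count only in-frame reads.

If it remains unclear, put one digested RNA sample through their kit with and without your gel cut, and through your own protocol. That separates sizing from library chemistry.

Neither set is necessarily the true value, so report each ratio with its size window, compare conditions within one method and avoid pooling the raw ratios.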